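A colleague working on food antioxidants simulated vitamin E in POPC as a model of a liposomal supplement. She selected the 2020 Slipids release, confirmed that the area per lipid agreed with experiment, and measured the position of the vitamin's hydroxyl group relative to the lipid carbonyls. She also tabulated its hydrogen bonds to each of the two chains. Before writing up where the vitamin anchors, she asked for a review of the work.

The area check cannot support these conclusions. The 2020 release improves headgroup and glycerol order, yet it brings the two esters to the same depth and roughly quadruples the sn-1 order error while the area barely moves. Those esters are both her depth reference and her hydrogen-bond acceptors. She should treat the original Slipids as the starting choice and proceed as follows, giving steps 2 to 4 the most weight.

1. Simulate vitamin-free bilayers with both versions under identical settings, using Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm.

2. For every hydrogen, compute S = ⟨3cos²θ − 1⟩/2, with θ measured between the C–H bond and the bilayer normal. Average the absolute deviations from NMR separately for headgroup plus glycerol, sn-1 and sn-2. A pooled error lets gains conceal losses.

3. Look at C2 and C3 for hydrogens on one carbon that differ by more than 0.02. The update corrects glycerol g1 splitting but creates false splitting in sn-1. Neither version gets the top of sn-2 quite right.

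4. Obtain each ester's density profile and mean distance from the bilayer center. The quantity |z(sn-2)| − |z(sn-1)| should be positive by more than its block-averaged uncertainty. Overlap suggests faulty backbone conformations, however good the glycerol order looks. Check that the sn-1 terminal methyl lies deeper too.

5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to her temperature. The Luzzati thickness spans the points where water density drops to half its bulk value.

6. Adopt the version that best represents the segments the vitamin touches, probably the original, and disclose its weakness. For the original, that is uncertain glycerol contacts.

Support for this advice is limited to POPC at one temperature, and the expected ester offset is a structural inference. Consequences for solutes are not established, so she should calculate her per-chain hydrogen bonds with both versions.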